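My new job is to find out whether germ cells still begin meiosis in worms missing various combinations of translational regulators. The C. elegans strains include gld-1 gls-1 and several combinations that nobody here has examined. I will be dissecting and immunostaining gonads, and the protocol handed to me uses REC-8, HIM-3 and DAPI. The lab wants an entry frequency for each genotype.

What would a blank HIM-3 channel tell me? Very little by itself, since gld-1 gls-1 cells can begin meiosis without that signal. I need an antibody against phosphorylated SUN-1. I'll score entry where diffuse REC-8 weakens markedly, nuclei turn into crescents, and a stretch of nuclei beyond shows phospho-SUN-1 at the envelope. Other regulator mutants might also lose a marker, though the evidence comes from only one allele combination. I'll therefore try both meiotic antibodies on each unfamiliar strain and trust agreement among independent readouts.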